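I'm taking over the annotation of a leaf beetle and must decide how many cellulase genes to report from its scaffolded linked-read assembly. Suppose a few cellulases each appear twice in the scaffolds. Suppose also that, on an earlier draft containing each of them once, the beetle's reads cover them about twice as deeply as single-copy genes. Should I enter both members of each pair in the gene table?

I know that scaffolds can contain copies the animal lacks. In a weevil, a pooled megabubbles guide used with SSPACE-LongRead leaves most BUSCO genes duplicated even when the contigs are clean. Seeing a cellulase twice in the scaffolds would therefore not be enough for me.

The depth on the earlier draft decides it. That draft gives the reads only one place to land for each gene. If the beetle had a single locus, the reads from both alleles would add up to ordinary single-copy depth, however many times a later program wrote the gene out. Two real loci would send twice as many reads to that place, and that is the case in front of me. No export style or scaffolding step could have added those reads to the library.

The ordinary reading is right for these pairs, and collapsing them would delete genes that the reads support. I'll give each copy its own identifier, record the depth evidence beside it, and enter both in the table.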